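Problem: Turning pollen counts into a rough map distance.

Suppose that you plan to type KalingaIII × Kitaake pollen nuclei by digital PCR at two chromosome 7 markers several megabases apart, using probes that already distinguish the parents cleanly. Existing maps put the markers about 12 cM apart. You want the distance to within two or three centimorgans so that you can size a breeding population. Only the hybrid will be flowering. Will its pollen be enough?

Yes. Use the hybrid's counts directly.

Extra material is needed when the interval is so short that only a few nuclei per thousand are true recombinants. In rice, false calls can then be as frequent as real ones, so mixed parental pollen is run in parallel and its frequency subtracted. That background differs between labs and between runs, and anyone working at that scale should measure it in their own samples.

Your markers are about 12 cM apart, which means roughly 120 true recombinants per thousand nuclei. Even five false calls per thousand would shift the estimate by only about half a centimorgan. That is well within your tolerance, whatever produces the errors, and gives you no reason to wait for the parents to flower.

1. Collect pollen from the hybrid, then release and sort the nuclei.
2. Load about seven wells with 1,000–2,000 nuclei each. With about a fifth genotyped, expect roughly 1,400–2,800 usable nuclei.
3. Keep the partitions that show one clear allele at each marker, and assign them to the two parental and two recombinant classes.
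4. Calculate the recombinant fraction, r, by dividing the sum of the recombinant classes by the total genotyped, N.
5. Multiply r by 100 for an approximate distance in centimorgans. At this spacing, the Kosambi correction changes little.
6. Calculate the standard error as the square root of r(1 − r)/N. Add wells if twice that value, multiplied by 100, exceeds your tolerance in centimorgans.

For example, if 240 of 2,000 nuclei were recombinant, r would be 0.12 and its standard error about 0.007. The distance would be about 12 cM, give or take 1.5 cM at 95 percent confidence. Ordinary sampling error would exceed the likely effect of false calls.

Type the hybrid when it flowers, and size your population from the uncorrected fraction.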